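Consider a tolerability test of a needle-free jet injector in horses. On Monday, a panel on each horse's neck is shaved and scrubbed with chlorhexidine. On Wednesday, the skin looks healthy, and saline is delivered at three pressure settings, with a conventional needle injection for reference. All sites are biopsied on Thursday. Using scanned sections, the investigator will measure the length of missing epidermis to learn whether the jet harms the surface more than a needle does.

The needle sites cannot be assumed to have an intact surface. Shaved and scrubbed horse skin can carry microscopic ulcers and dermatitis days later, however healthy it looks. Device injury may disappear within this background, so equal measurements would not establish that the jet is harmless.

The most useful change is to spare the epidermis. Clip gently before injection, minimise scrubbing, and shave only immediately before biopsy, when inflammation has little time to develop. This remedy is untested, and healing time is unknown, so check the revised routine with pilot biopsies.

Next, prepare every injection site alike, including any local anaesthetic, and sample both prepared, uninjected skin and untouched skin. The difference between those two estimates the injury from preparation. Measure coded sections, grading the epidermis and each dermal layer separately.

Finally, compare sites within each horse. Assign epidermal loss to a delivery method only where it exceeds the loss in prepared, uninjected skin. If the controls are ulcerated and the methods look alike, report that epidermal tolerability remains unresolved.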